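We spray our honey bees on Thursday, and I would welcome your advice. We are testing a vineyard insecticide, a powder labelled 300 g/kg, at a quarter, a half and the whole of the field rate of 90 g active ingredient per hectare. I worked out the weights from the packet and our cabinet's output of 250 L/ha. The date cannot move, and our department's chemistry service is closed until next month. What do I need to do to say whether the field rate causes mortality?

Go ahead on Thursday, but save what you need to establish the true doses. Your weights all assume that the packet is right. Actual content can be tens of percent higher or lower, which cabinet calibration cannot detect. With a 20% shortfall, your top treatment would deliver just 72 g/ha and could give false reassurance.

1. Add a higher treatment, say 135 g/ha nominal, to cover a weak pack.

2. Take an aliquot of each stirred solution while loading. Freeze these alongside controls spiked with known amounts, which will reveal storage losses.

3. Weigh discs immediately after spraying at the start, middle and end of the series. Your expected deposit is 2.5 µL/cm².

4. When the service reopens, submit the aliquots, the controls and three representative portions of the powder for validated chromatography against a certified standard. Ask about recovery and replicate agreement.

5. Recalculate every rate as analysed g/L × measured L/ha, and confirm that the series reached 90 g/ha before drawing your conclusion.

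Until those results arrive, mark all rates as nominal.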